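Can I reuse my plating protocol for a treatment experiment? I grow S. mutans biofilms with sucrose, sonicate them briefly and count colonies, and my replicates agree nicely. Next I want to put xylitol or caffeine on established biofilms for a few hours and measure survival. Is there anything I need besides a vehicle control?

Best answer: Yes, recalibrate the sonication on treated biofilms. These compounds can make them harder to disperse within four hours, apparently by inducing a lectin that ties cells to the matrix. Your usual routine may leave clumps that each form one colony, exaggerating killing. Try 4, 8, 12 and 16 ten-second cycles on every condition, keeping samples cold, and inspect them under a microscope. Take the shortest routine that reduces the most stubborn condition to single cells and pairs, check that it doesn't reduce control viability, and use it for all groups.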